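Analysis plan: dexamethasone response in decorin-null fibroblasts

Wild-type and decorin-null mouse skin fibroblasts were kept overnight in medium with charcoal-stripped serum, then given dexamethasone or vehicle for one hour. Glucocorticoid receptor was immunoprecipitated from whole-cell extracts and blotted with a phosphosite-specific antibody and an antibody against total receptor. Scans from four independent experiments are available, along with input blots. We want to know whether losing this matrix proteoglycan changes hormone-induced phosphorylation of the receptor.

The primary outcome will be phosphorylated receptor divided by total receptor.

That ratio needs care when a ligand acts from outside the cell. Losing a matrix protein can change the share of receptor on the plasma membrane while leaving the total intact, so the denominator may misrepresent how much receptor the ligand could reach. Such experiments call for a parallel surface measurement. Dexamethasone, however, crosses the membrane and binds the glucocorticoid receptor inside the cell. Access does not depend on a surface pool, and the ordinary ratio answers our question.

The analysis will proceed as follows.

1. Confirm that the bands lie within the linear range of detection and that both genotypes from each experiment share a blot. Check that the extraction recovered nuclear protein, since hormone-bound receptor moves into the nucleus.
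2. Quantify each band and subtract local background, using the same rule throughout.
3. Divide the phosphosite signal by the precipitated receptor signal for each sample.
4. Subtract the matching vehicle ratio from the dexamethasone ratio to obtain the induced response. Keep the vehicle values for reporting, because basal phosphorylation may also differ.
5. Divide the null response by the wild-type response within each experiment.
6. Average the logarithms of these four ratios, calculate a 95% confidence interval from the t distribution, and convert back to a fold change. Plot every experiment as its own point.
7. Report receptor abundance separately, using the input lanes normalized to a loading control that is stable across genotypes.

A fold change clearly different from one will be read as altered hormone-induced phosphorylation per receptor at this site, dose and time. A value near one with a narrow interval will argue against a large effect of decorin loss, whereas a wide interval will be reported as inconclusive.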